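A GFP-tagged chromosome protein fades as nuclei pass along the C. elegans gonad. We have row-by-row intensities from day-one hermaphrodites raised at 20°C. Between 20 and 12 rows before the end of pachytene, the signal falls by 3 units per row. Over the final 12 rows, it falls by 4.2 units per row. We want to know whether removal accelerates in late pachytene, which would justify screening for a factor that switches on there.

A fixed gonad records time as distance. A nucleus moving at v rows per hour spends 1/v hours in each row. If it loses k units per hour, neighboring rows differ by k/v. Therefore:

k = loss per row × local speed

Adding up the time in each region likewise gives hours = Σ(rows ÷ local speed).

Assuming one row per hour everywhere would suggest that removal accelerates by 40%. But v declines from about 1.2 on leaving the transition zone to 0.79 in mid-pachytene and 0.57 in the last 12 rows. Substitution gives 3 × 0.79 ≈ 2.4 units per hour for the first stretch and 4.2 × 0.57 ≈ 2.4 for the second. Slower travel can explain the entire steepening, so these slopes do not justify the screen.

The speeds rest on limited data and are extrapolated for the final rows. To check yours, photoconvert a three-row band of H2B-Dendra2 in at least five gonads per region, wait about 10 hours, and divide each band center's displacement by the elapsed time.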